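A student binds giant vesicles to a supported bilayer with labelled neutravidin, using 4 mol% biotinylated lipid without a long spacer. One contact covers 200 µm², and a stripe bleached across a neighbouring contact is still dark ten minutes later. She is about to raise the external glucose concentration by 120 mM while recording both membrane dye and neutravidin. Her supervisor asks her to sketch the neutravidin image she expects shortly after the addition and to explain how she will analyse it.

A hasty sketch would show a uniformly bright patch, on the reasoning that immobile bonds must snap where they stand. It would miss the dark holes that she should expect.

**Question 1. Will blisters open, and what will happen to the bonds?**

Blisters open when the osmotic pressure jump ΔΠ exceeds roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. For this linker, 25 mM is generally too little, but 120 mM should suffice. The bleached stripe tests only thermal motion. A blister stretches bonds, creating a far steeper chemical potential gradient that drives them intact toward close contact. Even this crowded layer gives way, leaving blisters essentially free of linker.

**Question 2. What should she draw?**

She should draw small, closely spaced holes near the edge, without prominent rims, around a largely intact centre. Fractional penetration scales as √(D/(RKΔΠ)), with D the solute diffusivity in the gap, R the patch radius and K the membrane water permeability. Size, spacing and distance from the edge scale as √(αz/K), with α the Darcy water mobility and z the gap height. Crowding lowers D and α. These theoretical scalings have only qualitative experimental support.

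The outline should grow by roughly the area of the holes. Supposing it reached 225 µm² with 30 µm² of holes, conserved bonds would be only 200/195 times as bright, a rise of about 3%.

**Question 3. How can she test this interpretation?**

She should record both channels from the first seconds, match holes to membrane domes, and integrate background-subtracted neutravidin intensity over the adhered area. A constant total supports displacement, whereas a fall beyond photobleaching suggests breakage. Conservation rests on limited evidence, so her own check matters. She should use early frames, since over several to tens of minutes bonds appear to arrest again and may break, and blisters may bud.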